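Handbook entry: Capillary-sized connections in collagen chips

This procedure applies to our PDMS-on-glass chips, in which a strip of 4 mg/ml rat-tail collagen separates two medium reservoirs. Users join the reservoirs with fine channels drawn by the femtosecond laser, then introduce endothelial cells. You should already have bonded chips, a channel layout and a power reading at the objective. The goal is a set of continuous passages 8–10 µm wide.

Book two consecutive days, because collagen that has just set is not ready for writing.

1. Coat the chip with aminosilane, then glutaraldehyde, to keep the gel attached.
2. Cast the collagen, set it thermally and **leave it hydrated for about 24 hours**. This step matters most. Laser cavitation pushes the gel apart with bubbles, and fresh gel closes again when they collapse.
3. Calibrate on an equally aged spare at each working depth, since deeper channels come out narrower. Begin at 800 nm and 1.2–1.4 W with a 40×, 0.8 NA water objective, slowing the scan until cavitation gives the target width.
4. Write the pattern and let all gas disappear. Allow up to two hours, because trapped bubbles make failed channels look open.
5. Measure cross-sections by confocal reflectance and perfuse 0.5 µm fluorescent beads. Seed afterwards, as cells obstruct beads.
6. If nothing passes, look up the casting time before increasing pressure.

The waiting period rests on qualitative evidence. Before shortening it, check bead passage through identical channels written at several gel ages.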